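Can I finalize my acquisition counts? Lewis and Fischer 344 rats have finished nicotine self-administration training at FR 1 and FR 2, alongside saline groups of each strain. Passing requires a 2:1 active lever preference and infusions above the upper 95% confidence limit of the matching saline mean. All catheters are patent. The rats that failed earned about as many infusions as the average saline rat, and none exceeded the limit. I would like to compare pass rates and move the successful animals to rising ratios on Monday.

Yes, go ahead. Stopping at FR 2 misleads when some rats take more than saline controls but fail only the lever preference. Those animals may begin discriminating once infusions cost more, so they should continue, and dropping them can exaggerate a strain difference.

Your failures all stayed at saline-level intake, judged against controls run at the same time. You therefore have no such animals to carry forward. Record the failures as non-acquirers, compare the proportions passing in the two strains, and start the higher ratios with the rats that passed.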